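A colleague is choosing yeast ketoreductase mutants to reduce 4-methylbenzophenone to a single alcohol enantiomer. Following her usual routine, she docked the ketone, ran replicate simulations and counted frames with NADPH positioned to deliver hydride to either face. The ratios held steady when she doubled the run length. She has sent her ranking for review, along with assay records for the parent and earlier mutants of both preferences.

The steady ratios demonstrate convergence, but the ranking still needs validation. This carbonyl carbon carries two aromatic rings. Their crowding and orbital alignment can change as hydride transfer proceeds, beyond anything ground-state simulations sample. Comparable effects can reduce counting to guesswork in epoxide hydrolysis. Whether that carries over to this reductase is uncertain, so she should check that counting recovers her known reversals before rejecting any mutant.

Unless it does, she should compare hydride-transfer transition states for both faces. Each cluster should hold roughly 300–350 atoms, including ketone, the cofactor's reactive portion, catalytic residues and pocket lining, with appropriate protonation, hydrogen caps and fixed boundary atoms. She should optimize reactant and transition states using B3LYP-D3(BJ)/6-31G(d,p), then add that level's zero-point and SMD corrections (dielectric constant 4) to 6-311+G(2d,2p) energies.

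The unwanted-minus-wanted gap, ΔΔE, gives enantiomeric excess ≈ tanh(ΔΔE/2RT). These calculations must pass the same test on known mutants. She can then prioritize large positive gaps with reasonable barriers, treating differences within the calibration error as unresolved.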